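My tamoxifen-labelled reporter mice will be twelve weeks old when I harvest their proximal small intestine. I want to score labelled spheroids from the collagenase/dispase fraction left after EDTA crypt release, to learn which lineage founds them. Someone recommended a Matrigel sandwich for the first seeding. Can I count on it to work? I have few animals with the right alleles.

Yes. For that segment and age, the sandwich gives spheroids reliably from mouse to mouse, whereas only about a third of mice reportedly yield them through direct embedding.

That reliability comes with the complete sequence. Suspend the washed digest in liquid medium containing EGF, Noggin and R-spondin, and spread it on solidified Matrigel. Wait 1 h at 37°C, remove the medium and unattached material, and then apply the second layer. Once it sets, feed with the same medium plus 10 µM Y-27632. Use this for every reporter animal.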